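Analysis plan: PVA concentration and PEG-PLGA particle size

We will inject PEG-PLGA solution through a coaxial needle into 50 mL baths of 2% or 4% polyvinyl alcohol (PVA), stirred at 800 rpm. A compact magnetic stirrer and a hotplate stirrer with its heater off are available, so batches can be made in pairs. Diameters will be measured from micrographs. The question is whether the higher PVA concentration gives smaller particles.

Both PVA concentrations will be run on both stirrers, with three independent batches per combination and at least 200 particles measured per batch. Giving each concentration its own stirrer would make the two effects inseparable. Models set to the same rpm can yield mean diameters about a third apart, enough to imitate or conceal the PVA effect. Vessel, bar and needle will be identical throughout.

With batches as replicates, we will fit:

log(mean diameter) = PVA + stirrer + PVA × stirrer

We will claim a general PVA effect only if it appears within each stirrer, and will report separate estimates if its magnitude differs.

Close replicates will not justify dropping the stirrer term, since batches from one instrument share its bias. Nor will an argument from diameter scaling as 1/rpm, since the setting does not measure delivered agitation. Evidence on stirrer differences is limited, so we will estimate ours directly and apply no correction factor. If hardware changes, we will repeat the 4% formulation as our reference before continuing.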